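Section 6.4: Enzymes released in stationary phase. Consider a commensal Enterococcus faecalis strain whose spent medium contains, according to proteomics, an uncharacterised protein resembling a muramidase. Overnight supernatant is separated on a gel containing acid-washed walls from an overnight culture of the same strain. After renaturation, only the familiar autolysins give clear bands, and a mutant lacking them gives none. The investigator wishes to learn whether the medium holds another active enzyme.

Normal walls favour strongly lytic enzymes, probably because dense cross-linking keeps lightly cut material in place. The chief remedy is a poorly cross-linked substrate from the same background, here the class A penicillin-binding protein mutant ΔponA ΔpbpF ΔpbpZ. An unrelated strain may be less digestible.

Collect these cells at an OD600 near 0.3, even for a stationary-phase enzyme, then wash and autoclave them. Treat only half with trichloroacetic acid and rewash. Acid removes wall polymers that obstruct some enzymes but are required by others, so stripped material must never be the sole substrate.

Embed the two preparations separately at 0.2% weight/volume and run supernatants and extracts. Incubate in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton at 37°C for 72 hours, then stain with 1% methylene blue in 0.01% potassium hydroxide.

The role of cross-linking is likely but unproven, so compare parental cells prepared identically. Assign a new band by mass spectrometry, deletion and complementation, and verify the purified enzyme in solution. Proteins that refold poorly may still escape detection.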